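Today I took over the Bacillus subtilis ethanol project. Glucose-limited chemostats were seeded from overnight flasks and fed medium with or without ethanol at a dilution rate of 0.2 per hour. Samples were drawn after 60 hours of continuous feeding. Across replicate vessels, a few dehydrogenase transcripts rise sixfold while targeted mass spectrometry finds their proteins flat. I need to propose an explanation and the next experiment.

Could the controls still hold enzyme made in their seed flasks? That matters within a doubling or two of stationary phase, when untreated cells may carry more of the treatment's target proteins than treated cells do. These vessels, however, ran for twelve volume changes, roughly seventeen generations. The seed protein has washed out, and both measurements describe the same steady state.

I will therefore take post-transcriptional regulation as my working explanation. My next experiment will be isotope pulse-chase labeling, to see whether ethanol lowers synthesis per transcript or speeds degradation.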